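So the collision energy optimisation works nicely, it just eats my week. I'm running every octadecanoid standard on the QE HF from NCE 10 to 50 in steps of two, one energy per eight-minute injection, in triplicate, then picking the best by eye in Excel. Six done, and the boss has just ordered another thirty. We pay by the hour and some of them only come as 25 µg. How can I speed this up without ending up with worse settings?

Pool the standards and test all the energies within each injection using PRM. Your current design would take about 250 hours for thirty compounds, and this should fit into a day or two.

1. Use your six finished curves to check how coarse you can go. Keep every third energy and see how much signal you would have lost. Optima are usually broad, so steps of five should be enough. Check the low end too, since lipid mediator spectra on the HF often barely change below about NCE 18. If yours are flat there, skip everything between 10 and 18. Otherwise, keep a point at 14.

2. Make five or six pools, starting around 100 ng/mL per compound. A 5 µL injection uses just 0.5 ng of each. Put isomers in different pools unless they are baseline resolved, and separate coeluting compounds two mass units apart to avoid isotope interference.

3. Enter each precursor in the inclusion list nine times, at NCE 10, 18, 21, 25, 30, 35, 40, 45 and 50, with a retention window. Check in the first file that each energy gets its own scan. Avoid stepped NCE, which merges the energies into one spectrum.

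4. Use 15,000 resolution and a maximum injection time near 25 ms. Nine scans then take under a second, giving about ten cycles across a typical peak if targets don't overlap. Triplicates of six pools need under three hours.

5. Extract fragment areas by energy with a script, using rawrr in R, for example. Choose the middle of the range giving at least 90% of the maximum. Optimise on a fragment that distinguishes the isomer, since water and carbon dioxide losses are often strong but unselective.

6. Try this on your original six first. If the new settings give within about 10% of your previous best signals, run the thirty, then check for interferences in a spiked extract. Only unusually sharp optima need finer steps.

If repeated entries prove awkward, inject each pool once per energy, which still takes only about seven hours. Infusion is handy for the odd difficult compound, but uses more material and won't give you retention times.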